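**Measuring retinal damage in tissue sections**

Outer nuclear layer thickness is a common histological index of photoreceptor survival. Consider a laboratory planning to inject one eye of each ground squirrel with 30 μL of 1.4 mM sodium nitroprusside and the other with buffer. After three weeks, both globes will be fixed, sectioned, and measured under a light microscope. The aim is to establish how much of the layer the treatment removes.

Most workers would first divide the treated eye's thickness by its partner's. However, damaging doses of nitroprusside can also injure the squirrel's buffer-injected eye. The denominator then shrinks, and two equally damaged retinas give a reassuring ratio of one.

The essential remedy is to randomize separate animals, balanced for age and season, to buffer in both eyes. Measure masked sections at several matched positions, since lesions are patchy. Calculate 1 − mean treated-eye thickness/mean control thickness, counting each animal once. Repeat the calculation for the partner eyes, which are an outcome in their own right, and report how many contain lesions.

Sections cannot provide a starting thickness, so also image both eyes by optical coherence tomography before injection and before collection, on day 14 or later. Express each eye's loss as 1 − final/baseline thickness, and subtract the control animals' mean loss.

Evidence for injury to the second eye is limited and comes from imaging alone. Apply no fixed correction, and use the partner-eye sections to check for it directly.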